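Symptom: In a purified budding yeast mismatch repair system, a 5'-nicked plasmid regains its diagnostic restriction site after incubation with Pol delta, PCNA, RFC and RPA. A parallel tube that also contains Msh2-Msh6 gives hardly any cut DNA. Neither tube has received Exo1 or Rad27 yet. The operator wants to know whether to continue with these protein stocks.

The usual response is to discard the Msh2-Msh6 as contaminated, which wrongly assumes that polymerase background should persist. Through its PCNA interaction, and independently of mispair binding, Msh2-Msh6 suppresses Pol delta strand displacement. Divide its moles by moles of PCNA trimer. Near 1.3, expect almost no product, although the threshold needs checking locally. Confirm that extra PCNA restores the signal. Then add Exo1 or Rad27 to the suppressed mix and measure recovery against that nearly blank lane. Repair gives two normal fragments, whereas polymerase-only product has one slowed by a flap.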